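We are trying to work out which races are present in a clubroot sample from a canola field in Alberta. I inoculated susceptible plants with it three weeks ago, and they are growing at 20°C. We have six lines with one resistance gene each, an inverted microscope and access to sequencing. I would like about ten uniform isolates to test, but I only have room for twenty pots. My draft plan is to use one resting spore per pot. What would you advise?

Give each pot the whole contents of one intact, washed host cell. With one spore per pot, you would be lucky to get three isolates, while whole cells should infect roughly three quarters of your pots or more. You might expect thousands of spores to carry the gall's diversity with them, but mixed SNP calls usually drop to almost nothing. The likely reason, still unproven, is that a single genotype dominates each cell.

Wait two more weeks, since four-week galls are too young. Harvest once sections show densely packed, mature spores and before decay begins. Set aside tissue for the parent's DNA.

Cut up the fresh gall and digest it for 90 minutes in protoplast buffer with 1% cellulase and 0.5% pectolyase, with gentle shaking, in the dark and at room temperature. Look for spore-filled cells with clean outlines. They will keep their original shape instead of rounding up. Pass over any that are spilling spores or show inner boundaries.

Carry each chosen cell through successive drops of fresh water until no outside spores can be seen. Break it open by vortexing gently with small beads in 100 µL of water for about 12 minutes. Apply that to a pot of three six-day-old susceptible seedlings and collect the galls after five weeks.

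Verify every isolate, starting with SNP markers for which the parent has both alleles. Follow with sequencing of purified spores from parent and isolates at 40× or better, with common filters of depth at least 10 and minor-allele frequency at least 5%. Divide mixed SNPs by all called SNPs, accept about 1% or less, and repeat the isolation for failures.

Finally, score each accepted isolate on your six lines. One gall can yield several races, all possibly different from the bulk sample's apparent race. Call the isolates nearly pure, because rare genotypes can go undetected.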